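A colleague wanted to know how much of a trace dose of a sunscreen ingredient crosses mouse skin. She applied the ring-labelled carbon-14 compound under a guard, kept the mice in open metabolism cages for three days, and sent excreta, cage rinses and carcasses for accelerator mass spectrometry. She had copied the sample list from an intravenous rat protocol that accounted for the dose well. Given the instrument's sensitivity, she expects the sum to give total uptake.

Sensitivity cannot recover label that left in the breath. Mice may convert a ring label to CO₂ even when rats barely do. At a low dermal dose, that can be roughly a quarter of uptake, and oral mouse data set no ceiling. The evidence comes from one compound, so measure the loss directly. Repeat in sealed, flow-through chambers, drawing air through two isopropanol traps and then two 1 N sodium hydroxide traps, all on ice, for all three days. Add the trapped label to the sum. Meanwhile, report a lower bound.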